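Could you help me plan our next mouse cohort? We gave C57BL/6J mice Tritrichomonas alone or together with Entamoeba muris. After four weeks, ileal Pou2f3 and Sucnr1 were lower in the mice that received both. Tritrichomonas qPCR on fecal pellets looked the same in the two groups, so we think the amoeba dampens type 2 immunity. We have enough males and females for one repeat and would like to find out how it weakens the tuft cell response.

Use the repeat to find out whether the co-infected mice simply carry less Tritrichomonas in the cecum. Pellets may mostly reflect shedding, so their copy numbers can hold steady while the cecal population shrinks. It is cecal burden that tracks ileal tuft transcripts.

1. Include uninfected mice, each single infection and the co-infection. At four weeks, take cecal contents, feces and distal ileum from every animal.
2. Extract DNA from about 150 mg of contents or feces, bead-beating before and after five minutes at 95°C.
3. Run ribosomal DNA qPCR for each protist against purified amplicon diluted from 10⁷ copies downward. Standard copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Report copies, since genome content varies between life stages.
4. Plot each mouse's transcripts against cecal copies and, separately, fecal copies.
5. Fit expression against cecal burden, group and sex. If co-infected mice sit lower along the same line, burden could explain your result. A gap at comparable burdens would suggest an additional mechanism.
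6. Count DCLK1-positive cells along a whole distal intestinal roll. Examine the sexes separately, because counts may rise mainly in females and gut length mainly in males.
7. In additional mice, give 100 mM succinate in drinking water for four weeks, with and without the amoeba. Hyperplasia in both groups shows that the host can respond, although this high dose could mask partial inhibition.

Do not replace the cecal qPCR with ileal qPCR, which often fails or varies widely. Cecal succinate is also a poor substitute, because it can stay high while the response weakens.

For now, report lower tuft marker expression despite similar shedding, with reduced cecal burden as the leading untested explanation. The evidence for that explanation is limited and correlational, so your own plots matter, and suppression remains possible.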